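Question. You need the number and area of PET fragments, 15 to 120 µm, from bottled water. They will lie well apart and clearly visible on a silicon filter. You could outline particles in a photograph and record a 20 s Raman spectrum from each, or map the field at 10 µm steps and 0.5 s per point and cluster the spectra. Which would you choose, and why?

Model answer. The second method makes size depend on successful identification at every point. Because evidence is weakest at an object's limits, such methods pare objects down and overlook marginal ones.

Unassigned PET rims and missed fragments would make the water seem cleaner than it is. The map might find only half the particles and a third of the area, although that estimate rests on little evidence and laboratories disagree.

I would choose the photograph. I would validate its outlines against several hand-marked darkfield images, checking misses and false positives separately, and aim each spectrum near a particle's centre. The results are the count and summed optical area of confirmed PET. Mapping one of the same fields would let me check the shortfall on this instrument.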